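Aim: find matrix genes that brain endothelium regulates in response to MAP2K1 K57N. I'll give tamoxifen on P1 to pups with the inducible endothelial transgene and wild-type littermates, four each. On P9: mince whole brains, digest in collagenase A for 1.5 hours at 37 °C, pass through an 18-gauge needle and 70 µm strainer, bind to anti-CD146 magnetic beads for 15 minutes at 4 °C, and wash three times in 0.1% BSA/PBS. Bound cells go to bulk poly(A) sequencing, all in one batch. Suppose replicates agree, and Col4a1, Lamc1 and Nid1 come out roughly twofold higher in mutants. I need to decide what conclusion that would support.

Your interpretation depends on what the beads collect. CD146 selection works well in tissues such as liver, where endothelial cells are readily released and dominate the CD146-positive population. P9 brain is different. Its vessels are densely covered with pericytes, and both pericytes and vascular smooth muscle express CD146 strongly, so the beads will capture them directly and washing won't remove them. Pericytes also share the endothelial basement membrane, and small vessel fragments can survive collagenase and pass a 70 µm strainer. Astrocyte and fibroblast carryover is probably smaller, but I'd expect mural cells to supply a substantial share of your RNA.

That matters because mural cells also express Col4a1, Lamc1 and Nid1 abundantly. Restricting the transgene to endothelium doesn't restrict the response, since altered endothelium can change its neighbours' matrix production. As a rough illustration, if mural cells supply half of a transcript, a threefold rise in them gives your twofold result with no endothelial change.

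The mutation could also alter mural coverage or how readily vessels digest, shifting the captured mixture. Since both cell types express these genes, that shift would have to be very large to explain a doubling alone, but it could contribute. Both effects would follow genotype, so agreement among replicates in one batch would not exclude them.

The result would support higher basement membrane transcript levels in the CD146-enriched vascular fraction after endothelial MAP2K1 K57N induction. Endothelial upregulation is plausible, but you couldn't yet assign the change to those cells. Compare Pdgfrb, Rgs5, Kcnj8, Acta2 and Col1a1 with Cldn5, Cdh5 and Pecam1 to assess the mixture, remembering that equal proportions would still allow a mural response. To claim endothelial regulation, sort CD31-positive single cells negative for CD45 and CD13 or PDGFRβ, or localise the increase by in situ hybridisation with endothelial and pericyte markers.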